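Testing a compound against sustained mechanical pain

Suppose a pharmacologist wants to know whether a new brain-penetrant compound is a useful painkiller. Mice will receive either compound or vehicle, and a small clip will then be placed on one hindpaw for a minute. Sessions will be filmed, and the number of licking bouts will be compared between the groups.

A quick verdict of "fewer licks, less pain" could mislabel an animal that is reacting more strongly. Activating superior lateral parabrachial Tacr1 neurons lowers licking bouts, just as silencing does, yet increases shaking and licking after release. It is not established that drugs do likewise, so check each compound.

Measure shaking time beside licking, blind to treatment, both during the pinch and for a fixed period afterward, starting with five minutes. Credit reduced licking as analgesia only if movement is normal and shaking, escape, freezing and later licking have not increased.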